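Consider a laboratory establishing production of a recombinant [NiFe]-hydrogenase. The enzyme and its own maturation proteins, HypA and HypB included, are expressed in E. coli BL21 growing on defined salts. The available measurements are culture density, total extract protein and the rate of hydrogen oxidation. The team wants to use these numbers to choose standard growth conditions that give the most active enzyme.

The telling detail is the host, because BL21 transports nickel poorly. Specific activity is rate divided by total protein, so it scales with hydrogenase abundance multiplied by the fraction that is nickel-loaded and intact.

Filling every site requires a nickel concentration, in µM, of Y/M, where Y is yield in mg/L and M is kDa per site. This is usually below 1 µM, but dosing that amount assumes perfect uptake. Dosing a large excess assumes that surplus metal is harmless. Neither assumption is safe.

Nor is the response universal. Autoinduced in M9, Cupriavidus necator soluble hydrogenase levels off by 1 µM even without a permease, and may decline at 25–100 µM. Its IPTG-induced regulatory counterpart can climb until 100 µM even with one. No explanation is established, and results vary by laboratory.

It follows that you must determine the curve locally. Grow three cultures apiece at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, holding everything else fixed. Note growth, calculate specific activity, and standardize on the smallest dose that attains the peak.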